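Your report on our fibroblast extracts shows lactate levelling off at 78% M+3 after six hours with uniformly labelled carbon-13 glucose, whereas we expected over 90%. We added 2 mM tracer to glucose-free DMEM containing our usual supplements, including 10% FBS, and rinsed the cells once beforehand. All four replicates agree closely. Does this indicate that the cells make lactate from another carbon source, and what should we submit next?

Not necessarily. The likeliest explanation is unlabelled glucose from the FBS, unless yours was dialysed. Ordinary FBS contains roughly 5 to 7 mM glucose, so at 10% it contributes about 0.6 mM. With 2 mM tracer, your glucose would be about 77% labelled, almost exactly your lactate plateau.

Serum also brings unlabelled lactate, often 1 to 2 mM in the finished medium, which exchanges rapidly with the intracellular pool. Check whether your supplements include sodium pyruvate too, as cells readily convert it to unlabelled lactate. Carryover is another possibility after one rinse, since just 1% residual high-glucose DMEM adds 0.25 mM glucose. Glutamine or glycogen would be worth pursuing only after these are excluded.

The most useful sample to submit next is about 100 µL of the complete labelling medium that never touched cells, or a freshly made equivalent using the same serum lot. Request glucose enrichment, plus lactate and pyruvate concentrations. If glucose is about 78% M+6, essentially all your lactate is accounted for by glucose. Also ask us whether hexose phosphates and 3-phosphoglycerate were measurable in the existing run. Similar enrichment there would place the dilution upstream, whereas values above 90% would point to unlabelled pyruvate or lactate.

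For a repeat, use 10% dialysed FBS, no pyruvate and two quick rinses with warm glucose-free medium. Use 5 to 10 mM tracer unless low glucose is intentional, since 2 mM can become depleted in dense cultures. Acclimatise the cells overnight in matching unlabelled medium, then collect four replicates at two and six hours. Send these on dry ice with an unlabelled extract and both fresh and spent medium. If the cells dislike dialysed serum, keep your usual FBS and normalise to measured glucose enrichment.

Should lactate still fall well below the glycolytic intermediates in enrichment, a parallel carbon-13 glutamine experiment would be the next step.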